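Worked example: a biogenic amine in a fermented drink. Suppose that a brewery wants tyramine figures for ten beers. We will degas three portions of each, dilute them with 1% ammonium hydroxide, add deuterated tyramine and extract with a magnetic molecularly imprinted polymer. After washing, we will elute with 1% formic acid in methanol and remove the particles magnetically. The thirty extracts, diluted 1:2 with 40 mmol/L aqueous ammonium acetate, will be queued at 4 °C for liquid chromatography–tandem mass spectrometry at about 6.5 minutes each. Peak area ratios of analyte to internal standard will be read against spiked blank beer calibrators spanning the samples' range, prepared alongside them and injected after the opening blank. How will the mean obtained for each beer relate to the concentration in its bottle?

The deuterated standard is added before extraction and behaves almost identically to tyramine. Incomplete binding, washing losses and ion suppression therefore reduce both signals together, leaving their ratio essentially unchanged. Because the calibrators go through the same preparation, the dilutions are accounted for as well.

Could tyramine be lost in the autosampler, making late injections read low against calibrators run at the start? Thirty injections at 6.5 minutes take 195 minutes, so the last extract waits roughly four hours once the blank and calibrators are included. Tyramine is stable over that time in cold, mildly acidic aqueous methanol, where it is protonated, soluble and involatile. Any slight loss would also affect the deuterated standard in the same vial, so position in the queue will not materially change the ratio.

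The mean of each beer's three portions should therefore closely match the tyramine concentration in its bottle, within ordinary analytical error of roughly 5–10%, with no correction needed for recovery or injection order.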